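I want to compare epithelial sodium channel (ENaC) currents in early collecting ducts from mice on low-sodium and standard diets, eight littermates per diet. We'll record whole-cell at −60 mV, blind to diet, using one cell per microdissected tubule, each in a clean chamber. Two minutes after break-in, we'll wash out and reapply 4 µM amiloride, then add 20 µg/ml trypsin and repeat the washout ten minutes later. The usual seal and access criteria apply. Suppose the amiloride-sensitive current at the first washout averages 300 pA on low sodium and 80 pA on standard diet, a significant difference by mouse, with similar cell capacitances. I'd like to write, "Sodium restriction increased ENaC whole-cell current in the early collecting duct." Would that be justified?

The claim rests on the amiloride-sensitive current at the first washout, so I need to work out whether anything besides diet could produce 300 versus 80 pA there.

Trypsin catches my eye because it activates uncleaved ENaC and could obscure a difference in channel processing. But it goes on after the measurement in question, and each cell comes from a separate tubule in a clean chamber. I see no route for earlier exposure or carryover.

Is 4 µM amiloride enough? With a half-blocking concentration near 0.1 µM, I expect about 97% block, and the negative holding potential favours binding. That dose is also reasonably selective for ENaC. Incomplete washout would underestimate the current, but the same solution exchange should cost both groups a similar fraction, which would not create a nearly fourfold difference.

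Next I wonder about dialysis and rundown. Both groups are measured at the same early time, two minutes after break-in, so drift over the following ten minutes doesn't enter the comparison. Holding cells in amiloride and dialysing them may relieve sodium feedback inhibition. That would matter for a claim about transport in the living mouse, but the sentence only claims whole-cell current.

Could the recording itself exaggerate the gap? Stable leak subtracts out with amiloride. If access resistance were 10 MΩ, 300 pA would cost about 3 mV, slightly shrinking the larger current. Similar capacitances argue against bigger cells as the explanation. Blinding guards against biased cell selection, littermates limit background differences, and testing by mouse avoids counting cells as independent animals.

Finally, I can't tell from this number whether channel number or open probability rose, but the wording doesn't assert either. With those results, I'd write the sentence as proposed: "Sodium restriction increased ENaC whole-cell current in the early collecting duct."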